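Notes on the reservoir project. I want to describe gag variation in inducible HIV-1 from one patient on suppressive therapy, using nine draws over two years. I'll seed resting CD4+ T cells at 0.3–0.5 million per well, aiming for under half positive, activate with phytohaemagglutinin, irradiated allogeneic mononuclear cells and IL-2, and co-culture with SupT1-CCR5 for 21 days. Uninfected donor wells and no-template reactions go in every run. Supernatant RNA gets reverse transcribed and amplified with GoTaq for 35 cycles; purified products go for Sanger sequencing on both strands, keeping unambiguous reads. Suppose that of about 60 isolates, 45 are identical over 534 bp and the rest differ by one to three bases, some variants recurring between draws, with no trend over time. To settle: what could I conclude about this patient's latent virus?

The first issue is whether the procedure could manufacture 15 variant isolates. At roughly 3 × 10⁻⁵ mutations per base per replication cycle, a 534 bp segment changes in about 1.6% of infections. Although 21 days allows around ten cycles, bulk Sanger sequencing reports the consensus, so a mutation must arise at the outset or be strongly selected. That predicts roughly one or two altered isolates among 60. Reverse transcription and GoTaq errors are scattered across the many templates in a positive supernatant, each far below the roughly 20% needed for a visible peak. Artefacts would need to be about tenfold commoner to explain the variants, and would rarely recur between draws.

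The second issue is multiple founders. With half the wells positive, about 30% of positive wells contain more than one, falling to about 10% when a fifth are positive. Discarding mixed reads favours the commonest sequence, but probably by only several percentage points, too little to create its dominance.

The supported conclusion is that this patient's inducible, replication-competent reservoir has low but real diversity in this gag segment, with one sequence making up roughly three quarters of isolates and close variants persisting alongside it. Recurring variants are the most secure, while an isolated single-base change could be a culture mutation. There is no detectable evolution over two years, although about seven isolates per draw cannot exclude modest shifts or low-level replication. Identity over 534 bp fits either clonal expansion or a homogeneous founding population, and distinguishing them requires longer sequences and integration sites.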